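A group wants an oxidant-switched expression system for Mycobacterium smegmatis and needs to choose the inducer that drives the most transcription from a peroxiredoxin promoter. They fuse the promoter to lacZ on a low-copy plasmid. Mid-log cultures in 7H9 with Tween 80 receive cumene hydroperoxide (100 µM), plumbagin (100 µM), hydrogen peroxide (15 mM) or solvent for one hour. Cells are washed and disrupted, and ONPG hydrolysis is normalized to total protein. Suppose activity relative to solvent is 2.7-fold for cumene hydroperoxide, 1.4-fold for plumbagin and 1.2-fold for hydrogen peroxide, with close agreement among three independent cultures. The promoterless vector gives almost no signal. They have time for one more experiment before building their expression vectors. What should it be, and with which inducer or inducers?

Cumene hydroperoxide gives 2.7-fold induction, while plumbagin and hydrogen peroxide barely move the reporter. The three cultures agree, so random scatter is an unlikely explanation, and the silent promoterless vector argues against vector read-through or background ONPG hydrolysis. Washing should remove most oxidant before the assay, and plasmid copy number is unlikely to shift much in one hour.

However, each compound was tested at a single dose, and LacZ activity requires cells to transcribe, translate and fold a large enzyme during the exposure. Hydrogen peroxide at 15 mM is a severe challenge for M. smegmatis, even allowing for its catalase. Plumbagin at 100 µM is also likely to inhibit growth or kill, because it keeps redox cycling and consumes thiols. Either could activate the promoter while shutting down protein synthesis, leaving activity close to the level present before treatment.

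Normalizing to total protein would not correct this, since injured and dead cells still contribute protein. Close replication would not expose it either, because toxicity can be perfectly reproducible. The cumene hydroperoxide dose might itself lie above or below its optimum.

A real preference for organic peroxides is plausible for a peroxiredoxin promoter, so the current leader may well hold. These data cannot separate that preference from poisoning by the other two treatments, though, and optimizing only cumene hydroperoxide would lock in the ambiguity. Would gentler doses and viable counts settle it? Only if the reporter stays intact whenever the cells survive. β-Galactosidase is a protein with oxidizable cysteines and methionines, so an oxidant could inactivate it in a cell that later recovers and forms a colony. Washing would not undo that damage, and the inactive enzyme would still count as protein. Each compound has different chemistry, so each could lower the signal by a different amount.

That is a risk, and its size cannot be worked out from these numbers. It does mean that more LacZ readings would still mix promoter activity with reporter loss. The group wants to know which inducer drives the most transcription, and measuring the message avoids both translation and enzyme survival.

The remaining experiment should be qRT-PCR of lacZ mRNA after cumene hydroperoxide, plumbagin, hydrogen peroxide and solvent, at the present doses in three independent cultures. They should choose the inducer by transcript induction. I would include controls without reverse transcriptase to detect plasmid DNA, and confirm that the 16S rRNA reference stays steady across treatments. I am confident that neither plumbagin nor hydrogen peroxide should be dropped yet, although I cannot predict which inducer will win.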